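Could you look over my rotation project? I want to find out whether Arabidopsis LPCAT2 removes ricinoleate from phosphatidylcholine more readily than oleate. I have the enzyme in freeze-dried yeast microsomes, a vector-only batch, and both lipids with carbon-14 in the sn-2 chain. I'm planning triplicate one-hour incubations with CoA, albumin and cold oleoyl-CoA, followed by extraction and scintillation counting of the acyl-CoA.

Your triplicates would agree on the wrong answer. LPCAT2 prefers ricinoleate in this direction, but in yeast microsomes nearly all of what it releases turns up as free acid, even with cold oleoyl-CoA present. Only traces reach your acyl-CoA vial, whereas most released oleate does.

Save the chloroform from every tube, run it on a thin-layer plate and count the free acids. Count acyl-CoA from the washed aqueous phase and protein as well. For each lipid, report acyl-CoA plus free acid, minus the same sum from your vector-only batch.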